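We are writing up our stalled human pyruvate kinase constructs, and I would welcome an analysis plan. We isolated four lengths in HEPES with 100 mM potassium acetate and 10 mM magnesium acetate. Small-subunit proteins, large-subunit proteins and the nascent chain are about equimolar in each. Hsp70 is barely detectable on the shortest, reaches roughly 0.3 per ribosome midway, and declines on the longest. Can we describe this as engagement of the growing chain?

Yes, report it as length-dependent engagement and quantify it in the ordinary way. Co-purifying Hsp70 becomes suspect when a harsh wash removes the 40S and uncovers ribosomal segments that it may bind. Your buffer is mild and your subunits are equimolar, so you have 80S particles with that surface covered. The nearly empty shortest construct also argues against much binding to the ribosome or tag.

For each replicate, divide the Hsp70 iBAQ value by the average for the large-subunit proteins. Plot those ratios against chain length, showing the individual points and their spread. Then mark which residues have emerged at each stall, allowing roughly 30 to 40 for the exit tunnel, and compare the peak with the domain boundaries. A rise followed by a decline is consistent with sites becoming available and then being buried by folding.

Describe the values as occupancy retained after isolation. Some chaperone can dissociate even in mild buffer, so they may understate binding before lysis. Mention too that stalled chains have longer to equilibrate than elongating ones.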